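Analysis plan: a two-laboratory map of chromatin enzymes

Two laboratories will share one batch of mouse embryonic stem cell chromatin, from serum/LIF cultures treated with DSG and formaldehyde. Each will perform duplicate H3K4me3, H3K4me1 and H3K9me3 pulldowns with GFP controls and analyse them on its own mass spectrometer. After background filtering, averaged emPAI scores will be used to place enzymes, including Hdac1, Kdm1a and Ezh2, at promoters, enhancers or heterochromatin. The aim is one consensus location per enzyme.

Ezh2 is the catalytic subunit of PRC2, a promoter-bound complex whose two H3K4 scores can be almost equal in this material. A small excess with H3K4me1 is enough to misfile it under enhancers, and both laboratories could make that same mistake. Consensus will therefore require more than matching top marks.

Each site will submit its leading mark for every protein, the H3K4me3/H3K4me1 ratio from each replicate, and an indicator for Polycomb membership. A site whose ratios do not distinguish the promoter reference Polr2a from the enhancer reference Esrrb will troubleshoot its pulldowns before contributing.

The direction of PRC2's lean may vary between laboratories, so ratios will be inspected before pooling. If they plainly favour H3K4me3, Ezh2 will be entered at promoters. If they are nearly even or favour H3K4me1, ChIP-seq will supply the location, and no enhancer entry will be made in its absence. Similar scores for Suz12 or Jarid2 will not waive this requirement.

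Other enzymes will enter the map on clear margins, with closely balanced ones placed by ChIP-seq or recorded as ambiguous.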